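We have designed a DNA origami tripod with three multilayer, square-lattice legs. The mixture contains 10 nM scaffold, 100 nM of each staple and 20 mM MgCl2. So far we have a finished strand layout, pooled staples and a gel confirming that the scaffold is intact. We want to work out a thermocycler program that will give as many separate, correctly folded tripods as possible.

A hastily chosen multi-day ramp would mistake warm time for folding time. Folding can finish within hours in a narrow window, sometimes above 60 °C, after which warmth appears mainly to join finished particles.

Scattering locates that window. For small, dilute particles, intensity follows I ∝ ΣnM², where n is number concentration and M is mass. Free staples are light and contribute little, but binding them roughly doubles each scaffold's mass. A rise therefore marks assembly, and a plateau marks its end at that temperature.

Set a temperature-controlled fluorometer's excitation and detection to 350 nm. Denature at 67 °C, then descend in 1 °C steps, recording for 30 minutes each. Faster cooling shifts the apparent window downward. Give strongly rising steps their plateau time, usually 10–30 minutes, or an hour if still climbing.

The program follows: hold 67 °C for 15 minutes, run those steps, and cool quickly to 4 °C.

Because aggregation also increases M, check a gel and image the monomers. Evidence covers few designs, so some may need longer.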